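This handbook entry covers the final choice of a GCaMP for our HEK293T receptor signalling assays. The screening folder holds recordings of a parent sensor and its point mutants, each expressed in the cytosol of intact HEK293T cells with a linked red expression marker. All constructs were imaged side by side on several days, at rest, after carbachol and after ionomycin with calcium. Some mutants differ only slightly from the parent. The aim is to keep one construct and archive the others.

These recordings arise from sensors surrounded by living cytosol, so every baseline already reflects the cell's own pH, resting calcium and free magnesium. Small differences do need remeasuring when they come from purified proteins in magnesium-free buffer. Millimolar Mg²⁺ can make the calcium-free state several times brighter with no change at saturation, and point mutants can differ sharply in their susceptibility. Here the variants were compared inside the very cells we will use, so the ordinary ranking applies.

1. Subtract the background from each cell's trace. Background left in the baseline makes the fractional response look too small.

2. Average the frames before stimulation to obtain F₀, and calculate ΔF/F₀ = (Fpeak − F₀)/F₀ for each stimulus. Apply no adjustment for magnesium or resting calcium, because that would count their effects twice.

3. Summarise each construct by imaging day and compare it with the parent from that day. Cells sharing a dish are not independent repeats.

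4. Inspect the carbachol traces for flat tops or non-exponential decays, and compare their peaks with the ionomycin response. A sensor near saturation distorts both amplitude and timing.

5. Compare saturated green fluorescence relative to the red marker. This separates brightness from expression and exposes constructs that have a large range but give too little light.

6. Choose the construct with the largest reproducible carbachol response among those that are bright enough, fast enough and unsaturated. That stimulus is the closest to our working assay. If no mutant beats the parent by more than the daily variation, keep the parent.

7. Archive the rest and record the cell type with the decision. No further buffer measurements are needed for this choice, although a move to another cell type calls for a fresh comparison because an advantage may not transfer.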